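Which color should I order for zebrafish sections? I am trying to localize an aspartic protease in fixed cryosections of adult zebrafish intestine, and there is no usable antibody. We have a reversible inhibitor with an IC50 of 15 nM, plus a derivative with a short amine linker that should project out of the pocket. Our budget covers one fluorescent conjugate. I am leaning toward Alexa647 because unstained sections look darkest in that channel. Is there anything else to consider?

Choose for binding first, since a dark background is no help if the probe washes off. Your fluorophore will make up about half the molecule, and an outward-facing linker does not stop it from affecting affinity. Conjugates differing only in dye can differ in potency by two orders of magnitude.

With one attempt, I would buy the sulfonated rhodamine Alexa488 in preference to the cyanine Alexa647. This is a starting guess drawn from limited experience with BACE1. Some rhodamines also damage binding, so check it on your enzyme.

Run inhibition curves for the conjugate and parent on the same plate, including wells with probe alone if the readout is fluorescent. Confirm binding another way, such as the appearance of a slowly diffusing component in fluorescence correlation spectroscopy when you add protease.

Then titrate on your actual fixed sections, starting around 100 to 300 nM, with unfixed material alongside. If only the unfixed material stains, try labeling before fixation. Trust the pattern once pretreatment with about 2 µM unlabeled inhibitor removes it, and check a knockout if available.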